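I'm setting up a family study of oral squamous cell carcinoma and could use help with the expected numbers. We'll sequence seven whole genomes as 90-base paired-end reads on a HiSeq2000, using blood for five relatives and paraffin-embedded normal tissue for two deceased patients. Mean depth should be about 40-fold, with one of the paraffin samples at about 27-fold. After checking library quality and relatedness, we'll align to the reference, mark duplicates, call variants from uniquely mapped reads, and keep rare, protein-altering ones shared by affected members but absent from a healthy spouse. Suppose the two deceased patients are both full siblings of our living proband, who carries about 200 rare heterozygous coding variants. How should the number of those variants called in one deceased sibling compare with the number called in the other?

The counts should be similar, at roughly 100 in each sibling before filtering for sharing. Each rare heterozygous variant in the proband has about a one-in-two chance of being inherited by a full sibling. Chance inheritance of chromosome segments could easily separate the two counts by 10 to 20.

Could the 27-fold sample lose enough calls to matter? That depth gives about 13 reads per allele at a typical site, ample for calling a heterozygote. Paraffin makes coverage less even, but with libraries that pass quality checks, I'd expect a loss of roughly a few percent, smaller than the inheritance variation. About 50 variants should be shared by all three siblings.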